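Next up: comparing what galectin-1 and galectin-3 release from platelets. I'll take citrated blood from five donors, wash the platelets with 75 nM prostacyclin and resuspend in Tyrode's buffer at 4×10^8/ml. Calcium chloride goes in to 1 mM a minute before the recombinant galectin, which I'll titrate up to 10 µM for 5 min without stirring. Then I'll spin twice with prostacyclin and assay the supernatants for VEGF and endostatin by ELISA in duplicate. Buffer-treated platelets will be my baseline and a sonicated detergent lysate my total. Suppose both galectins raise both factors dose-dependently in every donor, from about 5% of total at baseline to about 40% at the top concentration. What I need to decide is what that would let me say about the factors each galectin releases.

Let's start with what the numbers measure. We have each factor as a fraction of its own platelet total, so VEGF and endostatin are comparable despite their different absolute amounts. The 5% baseline tells us that washing and spinning release little, and a rise to 40% is about eightfold.

Could we be breaking platelets open? Lysis would raise both factors together, and our buffer control wouldn't reveal damage caused by the galectin. But we'd need to rupture roughly a third of the platelets in five unstirred minutes. Both galectins are platelet agonists that act by cross-linking surface glycoproteins, so granule secretion is much more likely. Measuring LDH in the same supernatants would be a cheap confirmation.

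Could the galectin left in the supernatant fool the ELISAs? A lectin can bind glycans on assay antibodies, but here two different galectins would have to create large, similar false signals in two separate assays. That seems unlikely, and a few wells of galectin without platelets would show it. Modest differences in recovery between lysate and supernatant could shift the 40%, but they wouldn't erase the rise over baseline.

So we can say that galectin-1 and galectin-3 each trigger dose-dependent release of both VEGF and endostatin from washed human platelets, reaching about 40% of the total at 10 µM. For this pair of factors, we see no sign that either galectin selectively releases the proangiogenic or the antiangiogenic one. We'd use the full curves to compare potency, since matching values at the top dose needn't mean matching sensitivity. The claim covers these two factors under these conditions, and the net effect of either releasate on angiogenesis would need a functional assay.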